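A result looks too certain when all its repeats share the choice or starting point that most affects it.

Simulations of a cyclic peptide, for example, can repeatedly reach the same incorrect shape. Escape requires neighbouring backbone angles to turn together, and none of the runs gets hot enough. Higher temperatures or another protocol can release the molecule.

Similarly, measuring one PCR product repeatedly gives a consistent profile of long DNA repeat lengths. Independent reactions move the peaks, possibly because each copies only a few long templates, so an apparently solid peak may be a chance bump.

Exercise.

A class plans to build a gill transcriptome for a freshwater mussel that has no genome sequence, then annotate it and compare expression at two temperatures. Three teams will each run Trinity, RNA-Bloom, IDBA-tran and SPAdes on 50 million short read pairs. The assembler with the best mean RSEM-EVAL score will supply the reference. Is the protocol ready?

Solution. Every team consults the same judge, so their agreement cannot show how much the judge matters. The teams resemble the repeated simulations, and RSEM-EVAL their common protocol or the lone PCR product. Repeating a PCR helps because its errors vary, but a score's leanings persist, so here the method must change.

RSEM-EVAL leans towards completeness, and its size penalty can let extensive duplication and misassembly through. The class could unanimously adopt an inflated reference. TransRate prefers correct, nonredundant contigs, even fragmented ones, and can put the candidates in nearly opposite order. Whichever is used alone largely dictates the outcome.

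Amend the protocol to run both, since reports are mixed and the scores may agree for this mussel. Use identical reads and remove contigs under 200 bases. Record single-copy, duplicated, fragmented and missing BUSCOs separately, and count proteins almost wholly covered by one contig. If the scores split, shortlist the assemblies with similarly high full-length recovery, keep the least duplicated, and report both rankings.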